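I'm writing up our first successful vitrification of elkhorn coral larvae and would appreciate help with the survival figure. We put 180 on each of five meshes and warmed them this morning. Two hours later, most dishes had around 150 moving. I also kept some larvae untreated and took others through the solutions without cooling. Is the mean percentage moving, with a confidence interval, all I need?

Counts like yours are the net result of deaths, which remove swimmers, and possible cracking, which adds them. Pieces of a vitrified larva can apparently live on with ordinary shape and swimming, so a believable total may hide heavy losses.

Wait until 24 hours, because early movers may die overnight. Film each dish and tally only bodies that are shaped like controls and make directed progress.

The most important job is then to size about 100 swimmers, picked without favoring large ones, and as many from each control. Put each in up to 1 µl of seawater in a shallow well, flatten the meniscus, and photograph it with a micrometer scale. Halve the fitted ellipse's long and short axes to get b and c, then use V = (4/3)πb²c.

Overlay the histograms, and give the warmed-to-untreated median ratio next to 100 × swimmers/180. Similar sizes support calling this survival. If your warmed swimmers are substantially smaller, write "swimmer yield" and explain that whole-larva survival may be much lower. Your uncooled solution control will show how much shrinkage the chemicals explain. Support for this effect comes from very few species, so look for the shift on all five meshes.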